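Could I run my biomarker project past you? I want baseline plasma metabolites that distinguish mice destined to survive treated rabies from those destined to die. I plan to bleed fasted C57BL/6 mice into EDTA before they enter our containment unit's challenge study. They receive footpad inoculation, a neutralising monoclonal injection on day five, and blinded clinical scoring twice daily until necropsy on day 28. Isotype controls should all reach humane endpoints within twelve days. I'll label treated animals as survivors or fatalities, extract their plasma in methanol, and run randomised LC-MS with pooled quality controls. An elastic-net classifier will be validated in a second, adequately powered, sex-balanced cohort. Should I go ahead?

Fasting and bleeding both stress mice and shift their metabolism, but all animals undergo them before challenge, so they are unlikely to create a false outcome signature. EDTA can suppress ionisation of coeluting compounds, and methanol extracts some metabolites better than others. These effects limit coverage equally in both groups, while randomised injections and pooled controls address drift.

A failed challenge could produce false survivors, although uniform deaths among isotype controls would make that unlikely to be common. Treatment could also save nearly all the mice or almost none, leaving little to classify. That would be obvious before any LC-MS was run, however, and an adequately powered cohort already implies enough of each outcome.

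The antibody raises a less visible problem, because it can postpone disease as well as prevent it. By day five after footpad inoculation, virus may already have reached the spinal cord, where circulating antibody penetrates poorly. A single injection could slow the infection without clearing it, and with an IgG half-life of roughly a week, protection will be waning by day 28. The twelve-day course in controls does not establish when treated animals stop dying. Mice alive at necropsy could therefore include both cured animals and delayed fatalities. Clinical scoring helps, but may miss early disease or confuse it with lasting damage from a cleared infection. The classifier could then partly learn speed of progression, and a second cohort with the same cutoff would reproduce the error.

Go ahead with one change: arrange to follow treated survivors well beyond day 28, to roughly day 60 to 90, and finalise their labels only after testing brain and spinal cord for virus at that later necropsy. Late deaths are a credible risk, although results differ between labs and their frequency in this model is uncertain. The sampling and analytical plan otherwise appear sound.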